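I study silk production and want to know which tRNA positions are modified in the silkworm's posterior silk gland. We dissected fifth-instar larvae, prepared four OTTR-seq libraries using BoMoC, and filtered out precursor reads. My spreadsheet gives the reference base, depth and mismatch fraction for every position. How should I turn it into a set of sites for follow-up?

Prioritize G/C sites above 10% mismatch and A/U sites above 5%. Also require Benjamini–Hochberg adjusted p < 0.05, testing each site against the 75th-percentile rate for its reference base. Keep significant sites under those cutoffs as moderate-confidence candidates.

Using 5% throughout is risky because this protocol can exceed it at unmodified G and C. With deep coverage, those errors become significant too, so testing alone won't protect you.

The numbers are empirical archaeal values. Plot your silkworm rates by base, and raise a cutoff wherever substantial background crosses it.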